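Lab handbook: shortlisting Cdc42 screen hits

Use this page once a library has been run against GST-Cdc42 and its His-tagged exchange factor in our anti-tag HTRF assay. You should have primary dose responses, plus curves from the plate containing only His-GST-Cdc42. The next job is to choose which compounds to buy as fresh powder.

A shortlist made by deleting everything active on His-GST-Cdc42 could lose the very compounds that bind Cdc42, since that plate contains the target too.

1. Hold those hits until you have His-GST data. Activity without the exchange factor does not establish interference.
2. Adjust His-GST-Cdc42 to give the primary signal, and use His-GST at the same concentration with unchanged antibodies and buffer. This keeps GST dimerisation comparable.
3. Titrate compounds in all three assays and check the 620 nm channel, because optical effects can distort the ratio.
4. Discard compounds that inhibit His-GST at roughly their primary potency, because they act with no Cdc42 present.
5. Buy those that spare His-GST, including any equally potent in the other two assays. Binding to Cdc42 could explain both curves.
6. Measure their binding to GST-free Cdc42 by thermophoresis. Evidence for this sorting rule is thin, so each compound needs its own test.
7. Confirm by native co-immunoprecipitation, normalised to bait, and then by Cdc42 activation in cells. Unfolding or aggregating the protein could also give promising plate results.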